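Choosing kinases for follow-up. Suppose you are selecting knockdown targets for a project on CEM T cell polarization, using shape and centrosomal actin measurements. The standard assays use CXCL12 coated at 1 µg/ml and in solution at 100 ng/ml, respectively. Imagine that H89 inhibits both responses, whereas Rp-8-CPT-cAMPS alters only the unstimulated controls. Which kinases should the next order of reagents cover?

An antagonist that alters unstimulated controls is doing something, and here it has faced only strong stimulation. In CEM cells, it misses both responses at these doses but partly inhibits them at lower ones. An order based on this pattern could wrongly omit PKA.

1. Repeat with 0.3 µg/ml coated CXCL12 for shape and 25 ng/ml soluble CXCL12 for actin, because these doses reveal the inhibition. Hold Rp-8-CPT-cAMPS at 200 µM for 30 minutes and read at five minutes.
2. Run vehicle and drug at zero, reduced and standard CXCL12. Calculate each change from the matching zero, because the drug itself rounds cells and raises centrosomal actin.
3. Require a smaller change with drug alongside a clear vehicle response, since a stimulus too weak to work tests nothing. Accept partial inhibition.
4. Compare Ht31 with Ht31-P (20 µM, one hour) for independent confirmation. Ht31 does not compete with cAMP, and it prevents deformation at the standard dose.
5. Keep PKA on the order, and defer reagents for H89's other targets unless a response survives demonstrated PKA suppression.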